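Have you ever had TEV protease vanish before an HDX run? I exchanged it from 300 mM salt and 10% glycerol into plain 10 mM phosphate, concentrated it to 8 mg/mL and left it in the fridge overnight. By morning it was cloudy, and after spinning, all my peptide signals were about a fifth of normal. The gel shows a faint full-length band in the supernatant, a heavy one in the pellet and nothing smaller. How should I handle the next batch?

Your TEV precipitated, which it is well known for doing. The heavy full-length band in the pellet, with nothing smaller, points to aggregation rather than self-cleavage. Losing the salt and glycerol was probably the main trigger, made worse by the high concentration and overnight wait.

For the next batch, I would change these things:

- Keep 200 to 300 mM NaCl and about 5% glycerol in 20 mM phosphate or HEPES at pH 7.5. Both wash away on the trap, so HDX doesn't require removing them.
- Add 0.5 to 1 mM TCEP, since TEV's cysteines oxidize readily.
- Stop at 1 to 2 mg/mL, roughly 35 to 70 µM, which is plenty for labeling. Mix between short spins so protein doesn't build up at the membrane.
- Exchange buffer on the day, and keep the same salt in your D2O buffer.

Test a small aliquot for the length of your run, then spin it and remeasure A280. If you lose more than about 10%, label straight from the original storage buffer into a matching deuterated one. If you really need 8 mg/mL, consider a solubility-enhanced variant.

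Start from fresh stock, since the pellet is rarely worth rescuing, and freeze the rest in single-use aliquots with 10% glycerol.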